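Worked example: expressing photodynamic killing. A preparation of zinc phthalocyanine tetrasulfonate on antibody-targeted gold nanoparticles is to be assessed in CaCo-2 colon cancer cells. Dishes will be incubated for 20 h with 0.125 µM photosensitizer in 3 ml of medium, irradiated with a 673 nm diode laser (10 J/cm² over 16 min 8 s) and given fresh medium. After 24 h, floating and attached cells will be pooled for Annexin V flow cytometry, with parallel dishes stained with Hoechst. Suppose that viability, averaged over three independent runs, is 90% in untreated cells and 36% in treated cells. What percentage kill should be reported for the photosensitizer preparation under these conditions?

I first need to allow for the 10% of cells that are non-viable without treatment. Treated viability relative to the control is 36/90, or 0.40, so 60% of the otherwise viable fraction has been lost. Pooling floating and attached cells means that detached dead cells are included.

Could the laser itself account for much of that? Delivering 10 J/cm² over 968 seconds gives about 10 mW/cm², which is gentle. Cells and medium absorb weakly at 673 nm, and small gold spheres absorb mainly near 520 nm. Even if a few percent of the light were absorbed over roughly 10 cm², that would be only a few joules in 3 ml, warming it by a fraction of a degree. Thermal killing would need a sustained rise of several degrees, and this dose of red light is ordinarily harmless without a sensitizer. A light-only dish would document that, but I would not expect it to change the figure.

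I would report 60% kill relative to untreated cells, calculated as (90 − 36)/90 × 100, for the preparation at 0.125 µM with 10 J/cm², measured at 24 h. I would give the raw viabilities of 90% and 36% alongside it.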